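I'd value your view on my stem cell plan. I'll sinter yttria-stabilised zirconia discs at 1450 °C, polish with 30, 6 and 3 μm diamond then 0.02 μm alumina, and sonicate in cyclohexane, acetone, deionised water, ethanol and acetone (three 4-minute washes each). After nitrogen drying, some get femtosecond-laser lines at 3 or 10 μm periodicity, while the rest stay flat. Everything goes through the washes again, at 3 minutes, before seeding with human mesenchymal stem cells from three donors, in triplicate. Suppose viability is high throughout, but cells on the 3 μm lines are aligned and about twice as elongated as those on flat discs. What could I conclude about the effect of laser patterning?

I'm reading cell outlines here, so I first ask what else could make them long and parallel. Polishing scratches could guide cells, but a 0.02 μm finish should leave relief far shallower than laser grooves, and the flat discs share that finish. If the patterning did nothing, I'd expect similar elongation on all discs, with perhaps local swirls in crowded areas but no common direction following the lines.

Next I wonder about residues of solvent, alumina or ablation debris, since poorly attached cells can look thin. All discs get the same final washes, the solvents are volatile, and viability is high. Any remaining film would have to act selectively on patterned discs and supply a direction, which seems very unlikely.

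The laser can also alter nanoscale roughness, wettability and the zirconia's surface chemistry or phase. Those could modify spreading, but a uniform change cannot specify an axis. Changes that follow the lines might contribute, but they are themselves part of laser patterning, so they would only matter to a claim about geometry alone.

I'd conclude that laser patterning at 3 μm periodicity aligns these stem cells and roughly doubles their elongation relative to polished zirconia, without an evident loss of viability. Contact guidance by the grooves is the likeliest mechanism. The 10 μm pattern would be judged on its own measurements, and any claim about differentiation would need separate evidence.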